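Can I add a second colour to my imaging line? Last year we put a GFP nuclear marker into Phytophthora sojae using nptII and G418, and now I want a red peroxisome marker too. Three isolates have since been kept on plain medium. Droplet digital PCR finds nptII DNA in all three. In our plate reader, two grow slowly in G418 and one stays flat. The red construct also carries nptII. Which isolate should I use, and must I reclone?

Try the flat isolate before recloning. A fully silenced nptII copy leaves cells sensitive, while fresh nptII still confers resistance, so counting DNA copies cannot choose your recipient. Require no growth on 50 μg/ml G418 plates and no nptII transcript by RT-PCR, with actin and a resistant line as controls. Reject both slow growers, because partial silencing gives many false positives. Few recipients have been tested this way, so confirm that protoplasts given no plasmid regenerate well without drug and yield no colonies on G418. Then transform and select at that concentration.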